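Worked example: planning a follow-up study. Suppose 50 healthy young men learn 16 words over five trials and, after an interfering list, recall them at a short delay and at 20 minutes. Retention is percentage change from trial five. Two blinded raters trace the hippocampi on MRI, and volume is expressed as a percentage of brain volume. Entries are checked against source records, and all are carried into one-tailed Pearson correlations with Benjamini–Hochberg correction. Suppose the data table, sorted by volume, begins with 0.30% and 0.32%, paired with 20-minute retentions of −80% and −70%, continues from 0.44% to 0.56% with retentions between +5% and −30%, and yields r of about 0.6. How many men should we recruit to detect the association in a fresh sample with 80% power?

The usual calculation converts r = 0.6 to a Fisher z of 0.69 and gives about 16 men for a one-tailed test at 0.05, or about 20 for a two-tailed test. It assumes that the correlation describes a trend running through the population, so the two extreme rows need weighing against the other 48.

As rough estimates, the main group has a volume of 0.50% with a standard deviation of 0.03, and a retention of −12% with a standard deviation of 9. The two men lie about 0.19 and 63 points below those means, or six to seven standard deviations on each axis. Their separation contributes about 23 to the sum of cross-products. The total sums of squares are about 0.11 for volume and 11,400 for retention. Even with no association among the other 48, r would be 23 divided by the square root of 0.11 × 11,400, or roughly 0.64. Two men can therefore account for the entire result.

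Checking the records excludes transcription errors, but does not make these men representative. Losing most of a learned list while having hippocampi nearly 40% smaller than average suggests unrecognized pathology or a measurement problem. Benjamini–Hochberg correction does nothing about such leverage. Even if such men really make up 4% of the population, a sample of 16 would contain none about half the time.

Recruiting 16 to 20 men would thus probably fail, and this r supports no dependable sample size. The two cases should be reviewed, and the association recalculated without them and by rank correlation; it will probably be weak or absent. The follow-up should then be powered for the smallest effect worth detecting. At one-tailed 0.05, that means roughly 155 men for r = 0.2 or 68 for r = 0.3, and more with multiplicity correction.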